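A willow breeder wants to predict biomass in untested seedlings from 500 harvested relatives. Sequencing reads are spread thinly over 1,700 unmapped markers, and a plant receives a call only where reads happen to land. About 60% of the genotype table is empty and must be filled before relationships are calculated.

With independent gaps, mean filling leaves only 0.4² = 16% of markers informing each pair's relationship. Relationships sum over markers, so faint imputed signals may accumulate despite near-zero recovery R². Heavier missingness thus worsens recovery while leaving more to gain. Starting from means, iteratively predict each marker's gaps from the other markers with 100-tree random forest regressions, excluding phenotypes and leaving values unrounded. Choose between this and mean filling by biomass prediction on identical, repeated cross-validation folds. That check matters because the mechanism is unsettled and the evidence comes from cereals.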